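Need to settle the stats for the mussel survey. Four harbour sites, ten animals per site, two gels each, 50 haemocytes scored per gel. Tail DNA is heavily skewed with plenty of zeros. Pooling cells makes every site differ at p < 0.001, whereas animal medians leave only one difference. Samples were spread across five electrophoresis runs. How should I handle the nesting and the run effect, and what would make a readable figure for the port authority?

Treat the mussel as your replicate. Pooling counts 4,000 cells as independent when you have 40 animals, so those p values are far too small.

1. Take each gel's median tail DNA and average the two per mussel. If many medians are zero, use gel means instead.
2. Fit a linear model with site and run as fixed effects, since five runs give a poor variance estimate. If duplicate gels went into different runs, keep the gel values and use `lmer(tail ~ site + run + (1|mussel))`, with run as a factor and unique mussel IDs.
3. Tabulate site against run before trusting the fit. If a site never shared a run with another, their effects cannot be separated. Reference cells help, if you included them; otherwise, report that limitation.
4. Check residuals, and square-root transform if spread rises with the mean.
5. Report Tukey-adjusted differences with 95% confidence intervals, using emmeans. Repeat with gel 75th percentiles to check for damage that medians miss.

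For the port authority, plot one dot per mussel by site, with the run-adjusted mean and confidence interval, beside a small map. Label the axis "DNA damage (% tail DNA)" and add photographs of an intact and a damaged cell. Explain that sites without a clear difference aren't necessarily equal.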